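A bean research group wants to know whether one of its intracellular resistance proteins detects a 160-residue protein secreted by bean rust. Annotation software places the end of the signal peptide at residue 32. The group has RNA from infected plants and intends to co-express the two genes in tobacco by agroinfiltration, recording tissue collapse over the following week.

Collapse requires the effector both to reach the receptor and to remain recognisable. Let k be the number of residues removed from its beginning. At k = 0, secretion may keep it from the receptor, although some effectors work this way. As k increases, the secretion signal is lost, but eventually so are residues needed for stability or recognition. Any working range therefore has unknown edges, and k = 32 could lie just outside it. Predictions above about 30 warrant particular doubt.

The remedy is to sample that range. Clone the complete spliced coding sequence and use k = 0, 20, 26 and 32, plus any site proposed by a second program. Each codon has three bases, so each truncation consists of a start codon followed by base 3k + 1 through the native stop.

Hold the vector constant, test with and without the receptor, and include a recognised control pair. One reproducible, receptor-dependent positive supports recognition, whereas one negative cannot exclude it. These values are lightly tested starting points, so check negatives in resistant and susceptible beans where possible.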